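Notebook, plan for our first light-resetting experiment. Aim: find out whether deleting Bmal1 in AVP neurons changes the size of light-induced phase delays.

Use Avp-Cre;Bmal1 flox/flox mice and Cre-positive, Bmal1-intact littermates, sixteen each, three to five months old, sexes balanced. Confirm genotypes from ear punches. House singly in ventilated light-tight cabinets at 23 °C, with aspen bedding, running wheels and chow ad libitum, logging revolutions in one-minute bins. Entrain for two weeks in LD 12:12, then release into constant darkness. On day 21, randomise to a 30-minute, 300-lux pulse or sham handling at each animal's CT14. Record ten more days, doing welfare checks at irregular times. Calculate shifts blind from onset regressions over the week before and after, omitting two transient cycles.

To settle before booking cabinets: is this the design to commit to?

For a mutant mouse, the three weeks before the pulse may change the very clock being tested. Under LD 12:12, daily light helps hold its suprachiasmatic neurons together and confines running to the night. In darkness, coherence depends on internal coupling, to which AVP neurons contribute. Removing Bmal1 from those cells is likely to weaken that coupling, allowing the period to lengthen and activity to spread or fragment over successive cycles.

By day 21, controls should still have crisp onsets, whereas mutants may have onsets that are ambiguous or no longer mark the same internal phase. A pulse at nominal CT14 could then strike a different part of the response curve, or several drifting cell populations at different phases. The regressions used to measure the shift would depend on those same unreliable onsets. Sham subtraction corrects average drift but cannot repair mistimed light, and excluding unscorable animals would select the mildest mutants.

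Other concerns are weaker. Cre-positive littermates control for the driver, and ear punches adequately establish inherited genotype. A stable period difference is handled by individual regressions. Thirty minutes at 300 lux should produce a clear delay, irregular checks made without visible light should not entrain the mice, and omitting two cycles is reasonable because delays settle quickly.

Commit to the design with one change: give the pulse or sham during the first full cycle of darkness, two circadian hours after each animal's activity onset, while the organisation imposed by entrainment largely persists. The final entrained week then supplies the baseline, with the early post-pulse onsets extrapolated back to the pulse day and compared against shams of the same genotype to allow for masking and period differences. How far these mutants would deteriorate is uncertain, but it is fairly likely that waiting until day 21 risks confusing altered light resetting with the gradual loss of a coherent rhythm.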